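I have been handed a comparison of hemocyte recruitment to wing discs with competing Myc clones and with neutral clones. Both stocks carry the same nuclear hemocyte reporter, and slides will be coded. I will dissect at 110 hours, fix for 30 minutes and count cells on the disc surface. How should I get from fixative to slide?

The obvious fear is biased scoring, but the coded slides deal with that.

Less obvious is that intermediate handling decides what remains to be counted. Any step that discards by some property reshapes the sample, as when genome phasing software trims unaligned ends and understates the differences between parental copies.

My sorting property is adhesion. Keeping everything sounds safest, yet loose hemocytes could swamp the controls, while rough handling could clear both groups. Either way I might miss recruitment.

Recruited cells probably cling harder, so unequal retention is exactly what I want to measure. I will begin with three or four ten-minute washes in PBS with 0.1% Tween-20, rotating gently. Since other labs get mixed results, I will first plot counts across zero to five washes, then adopt a point where controls are reliably sparse and a known recruiting genotype still holds cells.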